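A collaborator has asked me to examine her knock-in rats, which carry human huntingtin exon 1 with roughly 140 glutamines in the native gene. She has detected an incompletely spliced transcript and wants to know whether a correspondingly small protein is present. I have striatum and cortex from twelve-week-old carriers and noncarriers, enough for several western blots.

At native expression, exon 1-sized huntingtin can be invisible to 1C2 on a blot even though its polyglutamine tract is long. A blank lane could therefore mislead us both. I want mEM48, which picks up the soluble species as well as aggregates, so I'll confirm that her allele retains its epitope just beyond the proline-rich region.

My plan is to sonicate in RIPA with protease inhibitors and load whole lysate on 4-20% Tris-glycine. Everything, including the aggregate-containing stacking region, goes onto nitrocellulose, as PVDF risks losing the small protein. I'll titrate the antibody from 1:50.

The band should sit at about 50 kDa, whereas Tris-acetate might double its apparent mass. Exon 1 transgenic mouse lysate with a matching repeat will mark the position, though much more intensely. Longer alleles can yield this same band, so I can't use its size to distinguish splicing from proteolysis.

This guidance comes from mice, and even there findings are mixed. My pilot must show a clear positive control and no corresponding band in noncarriers.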